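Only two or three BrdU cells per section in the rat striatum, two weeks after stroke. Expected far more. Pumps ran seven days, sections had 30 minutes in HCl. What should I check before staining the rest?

My first suspect is weak DNA denaturation, especially if the HCl was at room temperature. Look at the dentate gyrus, subventricular zone and infarct border in your stained sections. The border should be crowded with labeled glia, so if everything is sparse, the problem is staining or delivery.

Run a few spare sections alongside tissue known to contain BrdU. Use fresh 2 N HCl, prewarmed to 37 °C, for 30 and 60 minutes, then neutralize in 0.1 M borate, pH 8.5, for 10 minutes and wash well. Also try citrate retrieval, pH 6, at 95 °C for 20 minutes, which helps with heavily fixed tissue. Include your co-stain, since acid damages some epitopes.

If the control works but your sections stay blank, suspect delivery. Check residual pump volumes, look for precipitate and calculate the actual dose. A subcutaneous pump delivering 1 µl/h at 20 mg/ml gives a 300 g rat under 2 mg/kg daily, against the usual 50 mg/kg per injection.

If labeling is good elsewhere, confirm with NeuN or Iba1 that the infarct involved the striatum, because small or purely cortical strokes provoke much less response there. If the pumps fed a ventricle, also check whether labeling fades with distance from its wall, since BrdU may be cleared before reaching cells dividing in the lateral striatum.

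Should the BrdU prove unrecoverable, doublecortin and Ki67 will still show neuroblasts and ongoing proliferation. For the next rats, inject 50 mg/kg intraperitoneally twice daily through the first week.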